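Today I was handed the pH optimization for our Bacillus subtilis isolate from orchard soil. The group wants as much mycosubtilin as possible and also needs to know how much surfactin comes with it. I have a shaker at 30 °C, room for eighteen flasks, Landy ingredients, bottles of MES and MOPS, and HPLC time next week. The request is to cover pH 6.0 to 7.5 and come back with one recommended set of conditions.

My instinct is to use MES at the bottom of the range and MOPS at the top. But 100 mM MES can cost around four-fifths of the mycosubtilin and much of the surfactin, and I would end up blaming acidity. Mixing them might just spread the damage. I'll use MOPS alone and live with a little more drift.

That means 20.9 g/L of the free acid for 100 mM. I'll bring the finished medium to pH 6.0, 6.5, 7.0 and 7.5 at 30 °C and filter-sterilize it. Triplicates plus three unbuffered controls take fifteen places. My guess is that 6.5 will do well, though it is no proven optimum.

Where will the buffering be weakest? Capacity equals 2.303 × C × f × (1 − f), with f = 1/(1 + 10^(pKa − pH)). For a concentration C of 100 mM and a pKa of 7.2, I get roughly 13, 32, 55 and 51 mM per pH unit. The 6.0 flasks should acidify most. If anyone needs that value held, I'll book a reactor.

The last three places can go to MES at 6.5. Little is known about how widely the suppression occurs, or whether an impurity causes it, so I need that direct comparison before ever adopting MES. If it differs from MOPS, pH-controlled cultures with and without MES will tell me whether inhibition or drift is responsible.

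I can't stop at two days, when most of the surfactin may be still to come. Nor can I take just one late sample, since mycosubtilin can fall in stationary phase. I'll measure pH, biomass and both products every 12 hours to 72 hours, carrying on if either is climbing.

My recommendation will pair a pH with a harvest time, weighing titer, output per gram of dry cells per hour, and product ratio. Before signing off, I'll inspect the actual pH traces. Healthy growth with less product than the unbuffered control would make me question the buffer.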